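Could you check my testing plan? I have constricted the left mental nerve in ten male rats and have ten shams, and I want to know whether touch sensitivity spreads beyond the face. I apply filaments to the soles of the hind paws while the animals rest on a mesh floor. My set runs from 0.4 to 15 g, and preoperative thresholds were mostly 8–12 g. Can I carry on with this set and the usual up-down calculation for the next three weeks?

Yes, carry on as planned. A 15 g limit becomes a problem when the chin is tested in rats eating from the tester's hand, where thresholds tend to be around 16–32 g and filaments must reach 40 g. You are testing the paws of resting animals, and your baselines already fit your set with room to fall. You need neither feeding training nor heavier filaments.

Let the rats settle on the mesh at the same time each test day, and keep the tester blind to surgery. Start at 2 g and press on the middle of the sole until the filament bows. Count a brisk lift or lick as positive, and repeat trials interrupted by walking. Move down after a response and up after none, collecting six readings around the crossover.

Convert the sequence to grams with 10^(X + kδ), where X is log10 of the last force, k is Dixon's value, and δ is your own set's mean log spacing. Then compare the change from baseline in injured and sham rats for each paw. A greater fall in injured animals would support spreading sensitivity.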